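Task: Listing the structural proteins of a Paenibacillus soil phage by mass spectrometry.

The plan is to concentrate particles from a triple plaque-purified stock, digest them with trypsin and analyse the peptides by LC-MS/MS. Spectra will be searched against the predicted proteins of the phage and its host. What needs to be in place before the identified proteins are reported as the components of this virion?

Possible fault: The digest could contain two kinds of virion. At least one soil myovirus stock, grown on a field isolate identified as Paenibacillus larvae, holds two unrelated phages despite three plaque purifications. A search against one phage would leave most peptides from another unmatched, while a search against pooled predictions could credit both sets of proteins to one particle.

Checks and actions:

1. Find the sequencing reads from the stock used for the digest. If there are none, sequence it once.

2. Assemble all the reads de novo. This is the decisive step, because mapping only to the expected genome sets unrelated reads aside. Two unrelated phages form separate genomes when each has over 100-fold coverage, though a scarce or closely related contaminant may be missed.

3. Examine every well-covered contig, and look at the reads across suspicious regions for mixed bases.

4. If there is one phage genome and no mixed bases, treat the preparation as one phage and run the search as planned.

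5. If there is a second genome or mixed bases, label the protein list as coming from a mixture. Include every assembled phage genome in the search database.

6. For supporting evidence, measure capsids and tails by electron microscopy on at least three intact particles of each apparent type, and look for distinct size groups. If the ratio of tape measure gene lengths matches the ratio of tail lengths, tentatively pair the longer gene with the longer tail. Tails alone are insufficient, since almost identical phages can differ by about 30% in measured length.

7. Try to regrow each member from a plaque shown by PCR or sequencing to carry only its genome, using a host that lacks both. Verify the resulting stocks and repeat the digest on each.

Publish the list under one phage's name once it comes from a stock showing that genome alone.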